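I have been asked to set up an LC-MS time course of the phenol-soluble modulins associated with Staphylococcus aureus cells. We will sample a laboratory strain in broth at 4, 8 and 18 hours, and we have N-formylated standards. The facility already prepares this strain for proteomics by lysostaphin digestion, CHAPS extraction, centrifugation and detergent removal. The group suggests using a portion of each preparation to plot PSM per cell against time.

My first decision comes at harvest, because a mass spectrometer cannot detect peptide that never reaches the vial. Digesting cells before adding CHAPS recovers less PSM than washing them whole, possibly because these amphipathic peptides stick to liberated proteins or lipids and spin out. Standards added after clearing would miss that loss, and I cannot assume it stays constant as cultures age.

I will therefore reserve an undigested pellet at every time point. Each gets 10 minutes of vortexing in 300 µl of 6 M guanidine hydrochloride, then 5 minutes at about 20,000g. I will desalt the supernatant for MS, check recovery through that cleanup, and divide calibrated mass by the cell equivalents injected. The medium gets its own measurement, since it usually holds most of the PSM.

A gel with matched cell loads should show fewer bands in my washes than in the proteomics lysates. Support for the lysis effect is narrow, so I will also compare both preparations early and late. My axis will read "extractable surface PSM per cell."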